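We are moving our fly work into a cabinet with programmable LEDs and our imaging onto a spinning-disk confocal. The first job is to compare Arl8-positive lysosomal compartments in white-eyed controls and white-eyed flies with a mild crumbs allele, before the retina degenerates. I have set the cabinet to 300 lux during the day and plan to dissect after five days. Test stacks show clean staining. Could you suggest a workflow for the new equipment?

Reprogram the cabinet first. The crumbs change needs light, probably because rhodopsin turnover loads the lysosomes, so 300 lux risks a false negative on any microscope.

1. Start with 12 hours at 2,100–2,500 lux, measured at the vials, and 12 hours of complete darkness. This mutant's retina stays intact for ten days on that cycle. Continuous light makes controls form clusters too.
2. Expose adults for five days at 25°C on food containing carotenoids. Dissect both genotypes together, about six hours after lights-on.
3. Calibrate your LEDs with a pilot, since these settings come from one allele in one laboratory and spectra differ. Controls should show Arl8 rows near the rhabdomere bases. Missing rows with few clusters suggest too little light. Frequent large clusters suggest excess exposure or a night-time leak.
4. Confirm intact mutant rhabdomeres with phalloidin.
5. Outline longitudinal ommatidia in a channel other than Arl8, and detect spots at least five standard deviations above the regional mean. Divide each stack's average spot size and intensity by that experiment's control mean, and count flies as replicates.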